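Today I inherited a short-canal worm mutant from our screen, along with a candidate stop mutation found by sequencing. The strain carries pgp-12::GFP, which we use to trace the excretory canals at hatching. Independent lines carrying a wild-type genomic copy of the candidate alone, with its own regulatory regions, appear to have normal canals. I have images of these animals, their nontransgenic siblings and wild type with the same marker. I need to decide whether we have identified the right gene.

Seeing pgp-12 beside a hatching phenotype makes me check what that promoter is doing. Its reporters, like those of glt-3, are expressed in additional embryonic tissues. That matters when it supplies a rescuing gene and someone concludes that the gene acts inside the excretory cell. Such a claim calls for embryonic imaging and confirmation with a cleaner driver, such as T28H11.8, or with cell-specific depletion.

Here it supplies only the GFP that outlines the canal. The candidate runs on its own regulatory regions, and my question is which gene is broken. Some GFP in other embryonic cells has no bearing on that, so the standard analysis applies.

I will blind the files, measure canal length relative to body length, and compare each rescued line with its nontransgenic siblings and the marked wild type. If the genomic copy consistently restores length, I will report that this rescue, together with the stop mutation, identifies the gene responsible. I can start measuring this afternoon with the images I have.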